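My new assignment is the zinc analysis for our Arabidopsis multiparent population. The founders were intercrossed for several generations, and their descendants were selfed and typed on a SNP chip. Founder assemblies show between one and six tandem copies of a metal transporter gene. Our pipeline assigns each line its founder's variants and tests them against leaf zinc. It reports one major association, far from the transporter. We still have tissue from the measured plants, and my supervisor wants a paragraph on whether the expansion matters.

A tandem array can gain or lose units while the SNPs around it pass down unchanged. Our pipeline therefore gives me the founder's copy number, which may no longer be the plant's. Having many founders doesn't fix that, and losses could have erased much of the contrast being tested.

I need quantitative PCR on the saved tissue from every phenotyped line, normalized to a single-copy gene and calibrated to a one-copy founder. I'll plot measured against assigned counts. I have little basis for guessing this array's stability, and if they agree, the existing test is adequate for the average effect.

Then I'll tabulate counts by the allele at the major association, A, to see which combinations are scarce, and fit zinc = a + b × copies + c × A + d × copies × A, allowing for relatedness. Each background gets its own slope and confidence interval. Categorical counts will reveal saturation, and comparisons within founder haplotypes will separate dosage from linked variants.

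Any effect needs confirming in recounted, near-identical lines, including a single-copy line in the responsive background. Until I have counts, my paragraph can say only that we detected no effect of ancestry there.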